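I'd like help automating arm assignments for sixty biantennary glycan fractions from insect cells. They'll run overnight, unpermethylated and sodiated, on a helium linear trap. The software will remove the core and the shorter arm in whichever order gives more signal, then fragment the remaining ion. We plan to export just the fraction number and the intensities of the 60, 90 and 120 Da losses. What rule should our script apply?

Your table would pool measurements obtained by two procedures without saying which produced each row. That works only if the procedure has no influence on the readout. Otherwise a classifier may sort samples by how they were handled.

Cleavage order does influence these spectra, by an unknown mechanism. A longer 6-arm gives about 5:3.5:1 with the core removed last, but about 4:6:1 with the 3-arm removed last. A script choosing the tallest peak would call the same glycan 1→6 in one run and 1→3 in another.

Export the last cleavage as well. Have the script accept 1→6 at 5 : 3.5±1 : 1±0.5 after core removal, and at 4 : 6±1 : 1±0.5 after arm removal, once you've verified these empirical windows on your instrument. It should return 1→3 only when the 90 Da loss is at least fivefold above both others, and flag values between the relevant window and that threshold as possible mixtures. Reserve time to repeat assignments in the opposite order, when a longer 6-arm should switch windows.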